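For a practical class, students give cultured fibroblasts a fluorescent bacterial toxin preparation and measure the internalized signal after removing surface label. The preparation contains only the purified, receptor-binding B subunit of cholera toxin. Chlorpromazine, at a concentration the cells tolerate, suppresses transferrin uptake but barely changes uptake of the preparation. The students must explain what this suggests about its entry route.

**1. When can failed inhibition mislead?**

A pore-forming toxin and an inhibitor, each tolerated alone, may damage membranes together and mask inhibition. That possibility calls for measuring permeabilization with both present and retesting with less toxin.

**2. Does that concern apply here?**

No. The B subunit binds a surface glycolipid without perforating the membrane, so there is no pore injury for chlorpromazine to worsen.

**3. What should the students conclude?**

They should read the comparison normally. The drug was active and uptake persisted, suggesting that this cargo can enter without clathrin.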